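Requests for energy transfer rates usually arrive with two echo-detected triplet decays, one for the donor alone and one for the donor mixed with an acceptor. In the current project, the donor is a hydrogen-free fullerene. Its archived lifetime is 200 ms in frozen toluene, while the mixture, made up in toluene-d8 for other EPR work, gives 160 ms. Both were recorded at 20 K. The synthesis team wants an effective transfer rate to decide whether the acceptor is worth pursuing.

1. Prepare a donor-only reference in toluene-d8. This matters most, because subtracting the archived rate assumes equal background decay in both glasses. Solvent deuteration can slow that decay by around 1 s⁻¹ even when the donor contains no hydrogen.

2. Match the degassing and freezing to the mixture, since oxygen and glass quality also affect lifetimes.

3. Allow provisionally for a lifetime of 260 to 280 ms. Flash at 0.5 Hz and scan delays to at least 1.4 s so that the tail is captured. Support for this allowance is limited, so it cannot replace the reference.

4. Fit the slow absorptive component apart from the early polarization loss. It represents population decay only if spin–lattice relaxation is much quicker.

5. Repeat at half the flash rate. An unchanged lifetime and signal per shot show that carryover is negligible.

6. Calculate k_transfer = 1/τ_mixture − 1/τ_donor using the new reference, and state the solvent. The archive would give 1.25 s⁻¹, but a donor lifetime one-third longer would give 2.5 s⁻¹. The mismatch could therefore hide half the transfer.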